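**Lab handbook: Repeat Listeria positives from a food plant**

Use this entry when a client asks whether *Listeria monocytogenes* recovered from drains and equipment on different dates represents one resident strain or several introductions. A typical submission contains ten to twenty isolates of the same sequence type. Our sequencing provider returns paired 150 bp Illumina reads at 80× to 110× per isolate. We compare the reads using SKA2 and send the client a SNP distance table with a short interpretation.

1. Read the depth of the shallowest isolate before choosing settings. SKA2 removes errors by requiring each k-mer to occur five times. Below about 30×, real k-mers often fail that test, so isolates look too similar and the threshold needs to be chosen with `ska cov`. Our isolates start at 80×, so this problem does not arise and the defaults are appropriate.

2. Run `ska build` on the paired reads with k=31, leaving the count and quality filters unchanged. K-mer coverage is at most depth × (L−k+1)/L, where L is read length. For our shallowest samples, that is 80 × 120/150, or 64. Even after ordinary losses to quality filtering, true k-mers sit far above five copies. Lowering the threshold would gain essentially nothing and could admit more errors.

3. Run `ska nk` as routine quality control. Each isolate should have a split k-mer total close to its genome size of about three million bases. A large excess suggests contamination or errors. If there is a large shortfall, check that the read files are complete.

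4. Run `ska distance` and read the missing sites alongside the SNP count for each pair. SNPs are counted only at sites present in both isolates, so this shows how complete the comparison is. Plasmids and prophages can account for some unshared sequence.

5. Interpret the distances as they stand, together with swab dates and locations. Very close isolates recovered months apart are consistent with a resident strain, although repeated entry from one supplier can look the same. Distant isolates point to separate introductions.

6. Report the depth range, k and the minimum count of 5 so that the work can be repeated. Include our standard note that split k-mers can miss SNPs in repeats or within 15 bases of another variant, regardless of depth.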